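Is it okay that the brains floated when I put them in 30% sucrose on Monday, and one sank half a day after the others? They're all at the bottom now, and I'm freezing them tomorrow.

Yes, that's completely normal. Fixed brains float at first because 30% sucrose is denser than they are, and they sink as it soaks in. Half a day's difference is well within the usual variation from size, fixation or a trapped bubble. They're all at the bottom, so keep them at 4°C and freeze them tomorrow as planned.

Assuming they're mouse brains going onto a cryostat, this is how I'd do it:

- Label the molds first, including which end is rostral, since you won't see the tissue once the OCT turns white.
- Blot each brain gently. A film of sucrose stops the OCT gripping and lets the tissue pull away during cutting.
- Let the brain sit in OCT for 10 to 15 minutes, then orient it and move any bubbles away from the surface.
- Freeze the mold in isopentane chilled with dry ice to about -40 to -50°C, keeping the liquid below the rim, until the block is opaque. Powdered dry ice also works well for cryoprotected brains. Avoid putting them straight into liquid nitrogen, which tends to crack them.
- Wrap the blocks in foil and store them in a sealed bag at -80°C so they don't dry out.

If you're cutting free-floating sections on a sliding microtome, you can skip the mold and freeze the brains directly in powdered dry ice. And if tomorrow falls through, another few days in cold sucrose will do no harm.

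When you come to cut, give the blocks at least 30 minutes in the cryostat at about -20°C, because they shatter when they're too cold.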